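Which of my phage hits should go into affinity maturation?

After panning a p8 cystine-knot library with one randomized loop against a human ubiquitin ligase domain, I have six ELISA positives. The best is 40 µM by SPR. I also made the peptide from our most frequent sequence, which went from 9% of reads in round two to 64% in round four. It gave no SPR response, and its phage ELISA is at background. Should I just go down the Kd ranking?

Best answer: Use the 40 µM hit and that frequent sequence. Your two negatives may only mean that it binds below the detection limits, which avidity on p8 can overcome during repeated panning. A Kd ranking would exclude it without telling you whether it has more room to improve. Such clones can turn out best, though there is too little evidence to give odds.

You can investigate it without a Kd. Titrate the phage until you have a workable signal, then try blocking with your confirmed peptide. Blocking suggests overlap, while a negative is inconclusive. Next, scan every non-cysteine position individually with NNK, pool, and select for two rounds. With F0 and F1 as residue frequencies before and after, score increases by (F1−F0)/(1−F0) and decreases by (F1−F0)/F0. Watch for preferences in loops you never varied. Run a no-target arm, and stop if it gives the same recovery and pattern.

If the clone holds up, give each unvaried loop its own fully randomized library, preserving the selected loop. Do this on p8. Switch to p3 only with improved descendants, since monovalent display may not retain the parent.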